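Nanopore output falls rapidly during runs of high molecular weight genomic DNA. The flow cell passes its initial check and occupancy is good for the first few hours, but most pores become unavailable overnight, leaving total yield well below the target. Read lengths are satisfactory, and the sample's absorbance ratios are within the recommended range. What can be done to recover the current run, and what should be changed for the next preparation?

The likeliest cause is pore blocking by long DNA, which a nuclease wash and reload often reverses. Pause the run, apply the Flow Cell Wash Kit (2 µl wash mix in 398 µl diluent) for an hour, reprime and load more library. The wash digests the loaded DNA, so if there is no spare library, withdraw it first for reloading.

The next pore scan is diagnostic. Good recovery confirms DNA blocking, while poor recovery suggests contaminants or permanent pore loss, and may mean a new flow cell.

For the next preparation:

- Make enough library for three or four loads, and wash every 18 to 24 hours, or sooner if output has halved.
- Shear lightly to about 20 to 30 kb with a Megaruptor or 26-gauge needle. This usually raises yield substantially, but rely on washes if the longest reads are essential.
- Let the DNA dissolve fully overnight, since tangled material blocks readily. Qubit readings from the top, middle and bottom should agree.
- Repurify if washing helped little or NanoDrop reads well above Qubit, because good ratios do not exclude polysaccharides or RNA. RNase treatment followed by a gravity anion-exchange column preserves length reasonably well.

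Some genomes block heavily even when clean, in which case budget for an extra flow cell. Starting early in the morning allows a wash before the first night.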